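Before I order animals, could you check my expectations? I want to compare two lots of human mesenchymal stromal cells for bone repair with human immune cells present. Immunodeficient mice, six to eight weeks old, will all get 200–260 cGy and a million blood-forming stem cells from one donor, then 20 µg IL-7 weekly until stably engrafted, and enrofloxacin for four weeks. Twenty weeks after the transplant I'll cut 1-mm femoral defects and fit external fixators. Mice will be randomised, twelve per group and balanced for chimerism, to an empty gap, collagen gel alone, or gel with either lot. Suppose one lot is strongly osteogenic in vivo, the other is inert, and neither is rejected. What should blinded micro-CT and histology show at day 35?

The irradiation is the step most likely to leave a lasting mark on bone, since it can damage host progenitors, particularly in radiosensitive scid strains. To spoil your comparison, though, it would have to leave the bed unable to vascularise or support even a potent graft. That is unlikely twenty weeks after 2–2.6 Gy. Any milder effect of conditioning or human marrow is shared across your groups, and you are balancing chimerism.

Enrofloxacin can impair cartilage and fracture repair, and IL-7 can promote bone resorption through T cells. However, the antibiotic ends about sixteen weeks before surgery, and IL-7 clears quickly once you stop it at engraftment. Neither should come close to masking a strongly osteogenic lot.

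The collagen could act as a scaffold or, if slow to resorb, obstruct ingrowth, but your gel-only group measures either effect. It would hide the difference if controls healed almost completely, which is unlikely by day 35 in a rigidly fixed 1-mm gap in these roughly six-month-old mice.

You should therefore see clearly more mineralised bone with the osteogenic lot, with woven bone extending into the gap and more frequent bridging, though not necessarily union in every mouse. The inert lot should resemble gel alone, and both should be close to the empty gap, with limited bone at the cut ends and mostly fibrous tissue, perhaps with residual gel, in the centre. Your design should distinguish the lots as planned.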